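Dear student,

An energy-transfer sensor is meant to turn a protein's closure around its ligand into a colour change. Yet inserting the two fluorescent proteins into its most mobile loops can yield few working sensors, probably because their bulk disturbs folding or closure. More generally, equipment for watching a molecular event can interfere with it.

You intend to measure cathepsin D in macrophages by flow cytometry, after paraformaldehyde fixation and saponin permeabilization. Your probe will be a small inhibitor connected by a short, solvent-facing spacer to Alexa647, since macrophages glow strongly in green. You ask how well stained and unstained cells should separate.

Your reporter also sits beside the working part of its carrier, where it may disturb the fit. The event at risk is now inhibitor binding. If that suffers, your histograms will overlap and the enzyme will seem scarce.

I can only suspect this for your probe, but the dye can be decisive. One BACE1 inhibitor is over a hundredfold weaker with Alexa647 than with Alexa488, and its far-red form loses its staining once cells are fixed beforehand. Rather than moving an already exposed attachment, make both conjugates and assay them beside the parent. Test each on fixed and unfixed permeabilized cells, with and without excess unlabelled inhibitor. Let autofluorescence decide only between probes that bind specifically after fixation.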